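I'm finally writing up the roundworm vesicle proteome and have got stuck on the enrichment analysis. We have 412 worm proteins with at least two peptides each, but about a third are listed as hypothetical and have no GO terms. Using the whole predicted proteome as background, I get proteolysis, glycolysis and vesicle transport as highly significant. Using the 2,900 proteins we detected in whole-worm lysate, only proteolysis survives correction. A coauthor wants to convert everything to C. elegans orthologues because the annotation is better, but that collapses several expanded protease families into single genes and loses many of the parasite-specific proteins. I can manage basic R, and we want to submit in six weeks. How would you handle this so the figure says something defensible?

Use the lysate background and stay with your worm's own identifiers. The whole predicted proteome rewards proteins simply for being abundant and detectable, so proteolysis is your defensible result.

1. Define the background as the 2,900 lysate proteins plus any vesicle proteins missing from that list, using identical identification criteria.
2. Spend a week reannotating that set with InterProScan and eggNOG-mapper, adding MEROPS for proteases and SignalP for signal peptides. Some hypotheticals should gain domains.
3. Test GO terms and Pfam domains with clusterProfiler's enricher(), supplying your own TERM2GENE table and universe, a minimum set size of five, and Benjamini-Hochberg correction.
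4. Repeat with each expanded family counted once, and check that paralogues have unique peptides. If proteolysis disappears, attribute the signal to those families.
5. Plot fold enrichment, with dot size showing protein count and colour showing adjusted p value. Add a panel of protein families that includes the unannotated group.

Describe glycolytic and transport proteins as present, without claiming enrichment, and report annotation coverage for both sets. Your coauthor's C. elegans analysis fits in the supplement as a check on conserved proteins, alongside the whole-proteome comparison. If reannotation adds little after two weeks, write up what you have.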